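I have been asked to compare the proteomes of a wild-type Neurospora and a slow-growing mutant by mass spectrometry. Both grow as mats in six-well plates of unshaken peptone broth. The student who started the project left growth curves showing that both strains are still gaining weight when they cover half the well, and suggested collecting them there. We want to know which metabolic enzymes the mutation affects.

Weight gain won't tell me they are fed, because mats keep growing after free amino acids run out. Half can be gone at just 20% coverage, so I need to stage by the broth. I'll pilot each strain, filter and deproteinize its spent broth, and divide its free amino acid concentration by that of uninoculated broth. Then I'll harvest while about half or more remains, pooling small mats and checking every well. That cutoff is provisional, but without measuring I could blame the mutation for proteins induced by hunger.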